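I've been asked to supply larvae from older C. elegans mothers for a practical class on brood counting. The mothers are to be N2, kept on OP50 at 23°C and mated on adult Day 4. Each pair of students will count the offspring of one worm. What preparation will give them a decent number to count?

My instinct is to add males and avoid FUdR, which blocks hatching. But that could cost me larvae, since briefly treated mothers produce more after Day 4 mating than untreated ones.

I'll rehearse with 25 µM FUdR from hour 48 to hour 72 after egg preparation, wash onto seeded plates without drug, and give each mother Day 1 males at hour 144. Controls get equal food and transfers. If their viable broods are big enough for class, I'll skip the drug. Otherwise, I'll use it provided the pulsed broods are clearly larger.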